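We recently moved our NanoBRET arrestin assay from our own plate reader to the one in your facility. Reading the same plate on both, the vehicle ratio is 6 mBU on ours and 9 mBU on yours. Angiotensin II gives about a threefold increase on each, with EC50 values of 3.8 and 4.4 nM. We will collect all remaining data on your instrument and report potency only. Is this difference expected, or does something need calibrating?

This is expected, and nothing needs calibrating. Absolute BRET ratios depend on each reader's filters, detector sensitivity and gain, so the same plate can easily give 6 mBU on one and 9 mBU on another. Your fold response is preserved, and EC50 values of 3.8 and 4.4 nM are well within normal experimental variation.

Go ahead with the remaining plates, saving one protocol so that the filters, gain, integration time and temperature stay fixed. Keep an angiotensin II curve on each plate as your reference. You can combine the earlier potency estimates with the new ones, preferably as pEC50 values, but don't pool raw mBU across instruments. Just mention both readers in your methods.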